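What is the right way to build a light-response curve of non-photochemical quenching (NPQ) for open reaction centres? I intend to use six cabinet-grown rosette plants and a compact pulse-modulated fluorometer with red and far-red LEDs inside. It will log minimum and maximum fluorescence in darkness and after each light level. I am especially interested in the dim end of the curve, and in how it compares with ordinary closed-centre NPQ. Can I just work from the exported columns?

**Accepted answer:** Check the fluorometer before trusting the export. Its far-red LED can nudge up the measuring light, and fluorescence follows that intensity. Fo′, read under far-red, then comes out too high relative to Fo, and open-centre NPQ comes out too low. The dim end suffers most. If the true Fo/Fo′ were 1.05, just 1% inflation would erase about a fifth of your answer.

Set everything as you will for the plants. Flick far-red on and off several times while viewing an inert fluorescent standard, and repeat with a non-fluorescent blank. Two flat traces mean you need no correction. If either jumps, your first attempt should be to take off the blank's offset and divide far-red readings by the on/off ratio left in the standard. Accept this only if it also cancels the jump on a brighter or fainter standard.

For the plants, one option is to record Fo and Fm after overnight darkness, then climb from 25 to 1,135 µmol m⁻² s⁻¹ of red light, spending 10 minutes at each level. After each, pause the red for 10 seconds and read Fo′ under far-red. Once centres have reopened, log F′, immediately fire a 1-second pulse at 8,000 µmol m⁻² s⁻¹, and log Fm′.

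Make any far-red correction and allow for photosystem I, for instance by taking one constant estimate off all readings. Then calculate:

NPQopen = (Fo/Fo′ − 1) × Fm/Fo

NPQclosed = Fm/Fm′ − 1

The curves need not coincide. In wild-type Arabidopsis, the corrected open curve lies about a third lower. That gap is not due to relaxation during reopening, and its size differs among genotypes.

To look for relaxation in your plants, regress Fm/F′ − 1 on Fm/Fm′ − 1. Each pair must fall within a second, with centres nearly all open, to the same degree, before every pulse. The slope estimates NPQopen/NPQclosed, and the intercept tends towards Fm/Fo − 1. Matching your direct ratio counts against relaxation, but cannot validate a correction that both estimates use.

Let the standards decide the correction, and plot both curves with whatever gap remains.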